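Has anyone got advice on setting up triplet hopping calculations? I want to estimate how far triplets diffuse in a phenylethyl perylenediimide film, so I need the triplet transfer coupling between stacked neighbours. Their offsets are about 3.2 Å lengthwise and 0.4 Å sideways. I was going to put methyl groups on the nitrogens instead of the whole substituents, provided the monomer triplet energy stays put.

Compare against the intact dimer first. For your compound and packing, methyl caps cut the computed singlet fission coupling by about 40% while leaving excitation energies almost untouched. That result doesn't automatically extend to triplet transfer, but a similar loss would make your hopping too slow without showing in the triplet energy.

Calculate the transfer coupling with methyl and with phenylethyl, using identical slips, spacing and level of theory. Keep methyl if the difference is tolerable. If it isn't, try ethyl in the crystal orientation, then lengthen it until the couplings match.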